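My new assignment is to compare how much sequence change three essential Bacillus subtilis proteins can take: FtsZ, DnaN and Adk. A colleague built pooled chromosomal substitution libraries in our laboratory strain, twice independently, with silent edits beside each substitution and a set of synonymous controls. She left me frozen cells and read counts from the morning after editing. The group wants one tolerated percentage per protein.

I could get three percentages this afternoon, but what would they mean? A cell with a ruined essential protein need not vanish overnight, and I have no reason to expect division, replication and metabolic defects to clear equally fast. I might simply award first place to the library that clears slowest. There is no established factor to correct that, so I must grow them until all three stop losing variants.

1. I will use the existing reads to estimate editing coverage as the share of synonymous controls detected.
2. I will expand each pool overnight, save generation zero, and split it into three cultures held at OD600 0.5 or less. Each transfer needs about 1,000 edited cells per variant. If only a tenth are edited, that means 10,000 total cells per variant.
3. I will add up log2(final OD/starting OD) over passages and collect cells at 5, 10 and 15 generations.
4. I will sequence to comparable depth per variant. To suppress sequencing errors, a read must show the substitution together with its silent edits.
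5. I will plot each gene's share of edits under about ten reads over time and pick one endpoint where every curve is nearly level. This choice matters most. Support for 15 generations is limited and may not carry over to Bacillus, so one rising curve means more passages for all three.
6. There I will divide surviving substitutions by designed substitutions and record how far each estimate has fallen.

Extra growth may also cost me viable slow growers. For variants starting with at least five reads, I will fit log frequency against generations, weight by inverse Poisson variance, and subtract the modal slope. Survivors with strongly negative values get flagged as impaired or still disappearing.

Finally, the independent builds should agree, and known catalytic positions should be depleted. I will reconstruct any unexpected survivor before calling it functional.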